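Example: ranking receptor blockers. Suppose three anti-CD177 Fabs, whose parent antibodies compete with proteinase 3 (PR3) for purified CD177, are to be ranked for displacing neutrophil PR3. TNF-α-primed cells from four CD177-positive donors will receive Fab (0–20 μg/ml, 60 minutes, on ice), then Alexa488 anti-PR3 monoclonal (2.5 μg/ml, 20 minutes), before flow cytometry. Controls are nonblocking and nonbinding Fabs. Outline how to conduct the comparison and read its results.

If this experiment produced a wrong ranking despite clean controls, the likeliest place to look would be the step that equates lost fluorescence with lost PR3. A Fab could sit beside retained PR3 and hide the detection epitope, which neither control Fab need do. However, these Fabs bind CD177, and their parents compete with PR3 for it. Masking would require Fab and PR3 to occupy the same receptor, with the Fab also covering that particular epitope on much of the PR3. A Fab is smaller than its parent and could lose purely steric competition, but that would more probably leave the signal unchanged. Masking is therefore an unlikely explanation for a substantial, dose-dependent fall.

The other unseen step is dissociation. A simple competitor must wait for PR3 to leave, and cold slows that process. A half-life of many hours would make all three Fabs look inactive, whereas one of tens of minutes or less would permit a useful comparison. Nothing given indicates such an unusually stable complex, and all three Fabs face the same one. Ice also usefully limits internalization and fresh degranulation.

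The comparison can proceed as planned. Each donor's primed cells should be divided across all titrations, kept cold, and washed and stained on identical schedules. Background-corrected median fluorescence should be measured in viable single neutrophils of the PR3-high subset, identified if necessary with a noncompeting CD177 antibody, and expressed relative to that donor's no-Fab sample. Effective blockers should give a dose-dependent decline while both controls stay flat, probably levelling off above background because some PR3 binds independently of CD177. The Fabs should be ranked within donors by half-maximal concentration and maximal reduction, or by reduction at matched doses if no plateau is reached. That order can reasonably be read as their relative ability to displace PR3 under these conditions.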